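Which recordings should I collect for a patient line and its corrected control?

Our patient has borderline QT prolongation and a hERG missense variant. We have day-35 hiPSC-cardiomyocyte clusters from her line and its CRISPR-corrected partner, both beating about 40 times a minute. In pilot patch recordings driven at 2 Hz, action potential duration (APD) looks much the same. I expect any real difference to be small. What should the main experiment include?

Best answer: In beating clusters, voltage drifts during diastole, and where it ends up can shape the next action potential. Faster hERG closure can make that starting point more positive. Pacing gets in before the drift finishes, which is probably why it sometimes hides an APD difference.

So prespecify spontaneous and paced APD90 as two endpoints, testing each at 0.025. First record 1–2 minutes without stimulation or holding current. Then pace at 1 Hz for about a minute, using 3 ms pulses at 1.2–1.3 times threshold, and try slower if the clusters allow. Keep 2 Hz secondary and report the fraction captured, because long-APD clusters drop out first.

Average at least ten consecutive stable beats per condition. Include cycle length, APD20, upstroke velocity and take-off potential, the voltage just before the upstroke. The most negative voltage alone may show nothing.

If only spontaneous APD is longer and that line beats more slowly, compare overlapping cycle lengths. A slower upstroke, longer APD20 and depolarised take-off that normalises with pacing suggest a diastolic cause. That remains an inference, so check hERG deactivation kinetics.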